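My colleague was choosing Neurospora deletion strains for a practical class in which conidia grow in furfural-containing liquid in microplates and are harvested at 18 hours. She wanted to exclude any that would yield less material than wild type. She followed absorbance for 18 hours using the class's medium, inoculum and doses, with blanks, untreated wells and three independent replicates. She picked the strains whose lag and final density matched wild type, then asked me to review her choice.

Her selection is sound. Microplate readings can mislead when they are used to rule out furfural sensitivity in general, because a strain that seems normal during its first hours in liquid may spread poorly on agar over the following days. A search for tolerance genes, or for strains that must keep extending across a surface, would need both formats.

Here, however, the cultures are harvested from liquid at 18 hours. Early submerged growth is all the class requires, and she measured it in the same vessel and medium at the same doses. A defect that appeared later on agar would not change her choice, so there is no reason to add that assay.

The ordinary analysis is enough. After subtracting blanks and initial readings, she should report each strain's final absorbance, the extra time furfural adds before growth is detectable, and inhibition as 1 − treated/untreated final absorbance. The spread of her wild-type replicates provides the benchmark. I told her to go ahead with the strains she had picked.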